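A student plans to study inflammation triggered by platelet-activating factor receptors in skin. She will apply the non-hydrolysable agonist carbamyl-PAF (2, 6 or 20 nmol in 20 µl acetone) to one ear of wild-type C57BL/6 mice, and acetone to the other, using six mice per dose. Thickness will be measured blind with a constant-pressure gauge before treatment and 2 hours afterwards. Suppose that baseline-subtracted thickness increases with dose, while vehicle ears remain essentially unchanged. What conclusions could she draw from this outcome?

The main thing to weigh is whether the swelling could arise without the PAF receptor. Carbamyl-PAF is an amphiphilic phospholipid, so enough of it could disturb membranes and irritate skin, and that would also increase with dose. The acetone ear would not reveal this.

The amounts make it unlikely, though. Her doses are roughly 1 to 11 µg per ear, whereas ordinary detergent irritation generally takes something like hundreds of micrograms or more. The applied solution is 0.1 to 1 mM, but the acetone evaporates quickly and only a fraction of the lipid crosses the stratum corneum. That fraction can readily activate a receptor sensitive to nanomolar agonist, while membrane damage requires far higher local concentrations. Swelling within 2 hours also fits the known ability of PAF receptor activation to make small vessels leak. For irritation to explain the curve, this lipid would have to be an unusually potent irritant while contributing little through its established target.

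Acetone or pressure from the gauge could also alter thickness, but the unchanged vehicle ears show that neither matters here. They also argue against enough systemic spread or transfer by grooming to swell the opposite ear.

She can conclude that topical carbamyl-PAF causes acute, local, dose-dependent ear swelling in C57BL/6 mice over 2 to 20 nmol, and can reasonably interpret it as inflammatory oedema driven by PAF receptor activation. That gives her a sound working model and a basis for choosing a dose. Receptor dependence is inferred from the agonist's pharmacology, so if she wants to claim that she demonstrated it directly, she should show loss of the response with an antagonist or in Ptafr-deficient mice. Thickness at 2 hours does not identify the responding cells or establish leukocyte recruitment, which would be questions for follow-up work.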